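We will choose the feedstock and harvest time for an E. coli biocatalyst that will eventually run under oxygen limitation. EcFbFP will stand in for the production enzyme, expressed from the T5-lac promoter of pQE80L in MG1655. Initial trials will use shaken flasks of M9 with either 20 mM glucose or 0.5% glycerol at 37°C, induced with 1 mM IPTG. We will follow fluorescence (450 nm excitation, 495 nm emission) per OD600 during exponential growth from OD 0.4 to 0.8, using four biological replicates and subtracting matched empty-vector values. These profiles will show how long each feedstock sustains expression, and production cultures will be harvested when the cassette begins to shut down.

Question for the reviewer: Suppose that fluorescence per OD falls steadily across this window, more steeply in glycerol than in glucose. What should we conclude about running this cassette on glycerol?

EcFbFP fluoresces only when it is folded and holds FMN, which the host must supply. The cells can therefore contain bright protein, protein lacking flavin and insoluble protein, and the proposed reading counts only the first. Full induction of T5-lac on a multicopy plasmid could outrun either folding or flavin supply, and both may vary with carbon source. Fluorescence per OD could then fall while the cassette remains fully active, for reasons the production enzyme might not share.

The denominator has a similar weakness. Every cell contributes to OD, including any that have lost the plasmid and grow faster without its burden. Ampicillin, if used, offers limited protection because β-lactamase destroys it. Subtracting empty-vector values removes background fluorescence but corrects neither problem.

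Several other explanations are unlikely. EcFbFP needs no oxygen to mature, so aeration should not directly limit its signal. Both carbon sources should be well in excess at these densities, and IPTG is not metabolized. T5-lac does not depend on activation by cAMP and CRP, and ordinary catabolite repression would in any case disfavour glucose. There is thus little reason to expect this promoter to switch off during exponential growth, particularly on glycerol.

Fluorescence per OD also reflects accumulated protein, so it falls whenever biomass grows proportionally faster than the bright pool. The window spans one doubling, over which a stable reporter would halve if synthesis stopped entirely. Any smaller fall means that total fluorescent product is still increasing, and harvesting would sacrifice yield. A larger fall would require loss of signal that shutdown alone cannot explain. That doubling also takes longer on glycerol, allowing more time for degradation.

I am confident that the result would not establish earlier shutdown on glycerol. I suspect an effect on the reporter, although these data cannot identify the cause. The authors should keep glycerol as a candidate and choose feedstock and harvest time from the activity of the actual enzyme per culture volume, followed beyond this window under the intended oxygen limitation. Plating those samples with and without antibiotic would show whether any real decline comes from plasmid loss.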